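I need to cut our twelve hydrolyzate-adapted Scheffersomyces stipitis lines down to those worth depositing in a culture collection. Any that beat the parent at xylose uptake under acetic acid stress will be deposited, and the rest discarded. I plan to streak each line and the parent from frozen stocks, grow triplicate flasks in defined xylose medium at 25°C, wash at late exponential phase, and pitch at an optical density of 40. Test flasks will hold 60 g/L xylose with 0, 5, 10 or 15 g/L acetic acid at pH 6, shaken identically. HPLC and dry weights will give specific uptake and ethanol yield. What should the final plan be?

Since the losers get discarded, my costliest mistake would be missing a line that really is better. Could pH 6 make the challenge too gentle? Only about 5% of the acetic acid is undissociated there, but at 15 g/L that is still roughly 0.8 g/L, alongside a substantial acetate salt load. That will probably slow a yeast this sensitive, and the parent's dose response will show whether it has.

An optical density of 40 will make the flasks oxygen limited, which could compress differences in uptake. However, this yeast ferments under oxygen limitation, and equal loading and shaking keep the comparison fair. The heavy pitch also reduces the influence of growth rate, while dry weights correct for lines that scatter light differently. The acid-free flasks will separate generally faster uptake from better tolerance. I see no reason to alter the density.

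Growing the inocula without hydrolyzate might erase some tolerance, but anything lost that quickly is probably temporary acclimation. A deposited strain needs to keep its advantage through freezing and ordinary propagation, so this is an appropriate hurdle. Does my screen include the step that adaptation may have improved, though? Hydrolyzate usually contains glucose, which this yeast consumes first, so the cells had to switch on xylose metabolism while already under acid stress. A xylose preculture completes that switch beforehand, without acid, and a heavy pitch mostly reports the enzymes the cells arrive with. A line with a heritable advantage in switching could therefore tie with the parent, or lose, and be thrown away. I don't know that I have such a line, but this design couldn't tell me.

I'll grow all twelve lines and the parent on glucose and on xylose separately, harvesting while sugar remains so that the glucose-grown cells stay repressed. Both sets will be washed and pitched into the planned acid series, with uptake measured from pitching so that any lag counts. I'll compare each line with the parent grown on the same sugar, deposit those that clearly win under acid after either preculture, and discard only those that fail both.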